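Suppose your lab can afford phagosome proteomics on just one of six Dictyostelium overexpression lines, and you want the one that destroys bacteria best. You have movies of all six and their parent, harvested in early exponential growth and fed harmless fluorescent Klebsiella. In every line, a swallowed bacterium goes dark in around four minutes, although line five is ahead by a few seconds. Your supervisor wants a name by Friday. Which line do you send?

You can't choose yet. The parent finishes so quickly that a better killer has hardly any room to pull ahead, and your ranking may be noise. So slow the parent down. Grow it to between two and five million cells per millilitre, and take the lowest density at which half the bacteria last 15–20 minutes while the amoebae crawl and eat normally. Check that yourself, because strains may differ. Then refilm all seven lines at that one density, choose the line that repeatedly wins, and grow your proteomics samples the same way.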